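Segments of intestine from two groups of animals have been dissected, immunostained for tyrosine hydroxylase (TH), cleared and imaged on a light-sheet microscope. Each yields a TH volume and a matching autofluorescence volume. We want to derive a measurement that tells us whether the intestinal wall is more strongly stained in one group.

These images record whatever survives dissection and processing. The outer muscle sometimes peels off, carrying away the myenteric plexus, and the bared submucosa then resembles a normal exterior. Meanwhile, bright axon bundles from the mesentery can remain stuck to the wall.

An outline drawn on autofluorescence therefore gives

mean = (M + S + B + L) / V,

where M is summed signal from muscle and myenteric plexus, S from submucosa, B from incoming bundles, L from mucosa and lumen, and V is the outlined volume. We want M + S over the volume of those layers. Peeling removes the large term M, reducing total signal and probably the mean, while B raises the mean haphazardly. The procedure follows, performed blind to group.

1. Because losing M barely shows in micrographs, reconstruct whole-segment 3D surfaces from both channels.
2. Examine all sides for edges where muscle gives way to submucosa.
3. Verify myenteric and submucosal plexuses in TH, consulting slices when unsure. Retain dim areas with intact layers, since these may be biological.
4. Keep only complete wall, discarding segments without any.
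5. Remove B by following bundles in from outside. Thresholding could also erase plexus.
6. Remove L, which includes gut contents and dopaminergic cells.
7. Mask the original TH data and divide summed intensity by the remaining volume.

Position along the gut can change brightness about twofold, and batches also vary, so match position and process groups together. Review masks in 3D, compare excluded fractions between groups, and check that small boundary shifts preserve the conclusion. This argument is anatomical and neither bias has been quantified, so calculate trimmed and untrimmed values to gauge them.

Finally, M and S depend on enzyme per axon as well as axon abundance. A claim about density also requires fiber length within the same mask.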